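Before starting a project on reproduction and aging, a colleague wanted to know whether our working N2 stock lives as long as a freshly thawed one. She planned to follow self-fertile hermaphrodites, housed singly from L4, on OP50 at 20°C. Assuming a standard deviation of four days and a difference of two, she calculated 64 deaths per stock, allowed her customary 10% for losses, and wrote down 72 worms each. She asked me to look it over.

Her numbers are sound, and she can go ahead.

The allowance for losses deserved the closest look, because it can fail badly in spermless females such as fog-2 mutants. Over half of those can rupture at the vulva if never mated, and about half can die of internal hatching after just a day with males. Such studies should budget for only 40–45% dying of old age. Mated wild-type hermaphrodites can also suffer heavy internal hatching. Her animals, however, make their own sperm and spend adulthood alone, so neither circumstance applies. Roughly nine in ten should be retained.

I went through the routine steps with her.

1. Confirm the deaths required. For 80% power at two-sided 5% significance, 16 × (standard deviation/difference)² gives 16 × (4/2)² = 64 per stock.
2. Divide by expected retention. Here 64/0.90 rounds up to 72. There are no matings that could fail, so nothing more is added.
3. Run both stocks together on coded plates. Move each adult away from her progeny daily while she is laying, and score death by lack of response to a gentle touch.
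4. Define exclusions beforehand. Record the day and cause whenever a worm dries on the wall, hatches larvae internally or extrudes her intestine through the vulva.
5. Censor those animals on the day of loss, draw Kaplan–Meier curves, and compare the stocks with a log-rank test.
6. Tabulate exclusions by cause and stock. Loss rates are not consistent across laboratories, so she should check her 10% against this table and our earlier N2 records.

Budgeting for 40% retention would have meant tending 160 worms per stock, more than twice the work her question requires. I approved the plan at 72.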